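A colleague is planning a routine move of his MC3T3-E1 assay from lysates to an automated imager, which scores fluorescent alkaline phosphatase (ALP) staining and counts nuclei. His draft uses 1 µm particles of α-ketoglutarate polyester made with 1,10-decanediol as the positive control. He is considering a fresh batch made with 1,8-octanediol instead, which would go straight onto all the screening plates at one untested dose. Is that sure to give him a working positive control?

Make the switch, but run a pilot plate first, because no, an untested batch at a single dose is not sure to work. The choice of diol is sound. Octanediol particles of this size raise ALP in these cells. The response can vary with polymer purity, however, and the dose needs titrating.

The original draft has a larger problem. Decanediol particles can strongly lower ALP, leaving his positive control below the untreated wells. The cause has not been pinned down, but the change is in the cells, so an imager is as exposed to it as a lysate assay. Slow release would be no reason to keep such a control.

For the pilot, he should apply octanediol particles at 20, 60 and 120 µg/mL beside untreated wells, PLGA particles and free octanediol matching complete hydrolysis. On day 7, he should score viability and divide ALP signal by nuclear count. If only the particles cause harm, he should repurify and repeat. He should start the screen once a dose raises ALP per cell with viability intact.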